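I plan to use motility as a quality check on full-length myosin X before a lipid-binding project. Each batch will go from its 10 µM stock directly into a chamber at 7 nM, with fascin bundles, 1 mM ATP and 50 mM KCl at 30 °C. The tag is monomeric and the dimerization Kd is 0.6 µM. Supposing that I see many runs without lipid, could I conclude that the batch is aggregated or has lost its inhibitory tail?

That inference treats a sample that has only just been diluted as though it had always been dilute. Reversible complexes need time to dissociate, and during that time they can greatly outnumber what the binding constant allows at equilibrium.

You are presumably expecting 2% of chains in dimers, but moments earlier the figure was 84%. Nor does autoinhibition have to fail for a minority of molecules to be active. Your test would therefore tend to reject good batches.

Intact full-length myosin X, handled as you describe, makes plenty of runs without lipid, cargo or engineered pairing. Survival of stock dimers is the likely explanation, though it hasn't been proved. Runs alone are thus no evidence of damage.

Check for truncation on a gel and for aggregates by spot brightness. Keep the motility assay as a test of function, diluting afresh into each prepared chamber and looking for speeds near 660 nm/s and run lengths near 2 µm. Compare batches at the same time after dilution. To examine where the runs come from, also load a portion that has waited at 7 nM, where a lower count would point to dimers inherited from the stock.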